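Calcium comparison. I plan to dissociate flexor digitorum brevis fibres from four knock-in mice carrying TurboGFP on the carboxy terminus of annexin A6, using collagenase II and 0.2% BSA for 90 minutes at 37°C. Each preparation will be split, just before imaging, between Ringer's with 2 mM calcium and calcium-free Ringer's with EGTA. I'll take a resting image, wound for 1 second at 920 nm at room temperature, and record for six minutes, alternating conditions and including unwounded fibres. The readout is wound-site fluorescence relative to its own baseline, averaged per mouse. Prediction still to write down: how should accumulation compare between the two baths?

Annexin A6 binds anionic phospholipids when calcium rises. A wound in 2 mM calcium creates a steep, sustained local influx that recruits the protein into a repair cap. EGTA in a calcium-free bath removes that source.

Calcium released from damaged sarcoplasmic reticulum could still recruit some annexin, since switching baths just before imaging leaves the stores largely full. To erase the difference, however, this finite supply would have to match continuous millimolar influx while being pumped back, buffered and chelated by EGTA entering the lesion. A small, brief response is more plausible.

The wounding pulse could also bleach TurboGFP or create local autofluorescence, which matters more at endogenous expression levels. Both baths receive the same pulse, though, so these effects should mainly offset the earliest frames and are unlikely to mimic or conceal a growing cap.

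The prediction is therefore substantially greater accumulation in 2 mM calcium. Wound-site fluorescence should rise within seconds to tens of seconds and form a cap that persists through the six minutes. With EGTA, it should remain near baseline, rise only weakly, or fall as protein bleaches and leaks from the unsealed wound. Unwounded fibres should stay essentially flat, and the direction should hold in all four mice.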